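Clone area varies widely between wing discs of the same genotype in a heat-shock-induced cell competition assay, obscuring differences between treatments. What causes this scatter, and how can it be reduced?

The biggest source is usually uneven clone induction, followed by differences in larval age. Counting clones helps separate them: variable numbers point to induction, while variable clone and disc sizes point to staging.

1. Heat shock varies between vials and larvae. Use a circulating 37°C bath, equal food volumes and exact timing, with the plugs pushed down so larvae stay below the waterline.
2. Larvae differ in age, so they have different numbers of target cells. Use 2 to 4 hour lays after a discarded prelay, or pick newly hatched larvae, and fix the interval from shock to dissection.
3. Sexes are pooled. Minute losers cover much less of the pouch in males, which can split one genotype into two clusters. Sex larvae before dissection and use one sex or analyse each separately. The direction may differ in other types of competition.
4. Crowding changes growth rate. Keep 30 to 50 larvae per vial on one batch of food at 25°C.
5. Clone density is wrong. A few clones give large chance variation, while merged clones shelter losers from competition. Titrate the shock to give roughly 10 to 20 separate clones.
6. Measurement adds noise. Express area as a fraction of the pouch, and use consistent boundaries and thresholds.

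Check an unshocked vial too, because leaky FLP produces occasional huge early clones.

Some scatter will remain, so shock all treatments together and compare them within each of at least three batches. If it still hides the effect, use twin spots as an internal reference or score death at clone borders.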